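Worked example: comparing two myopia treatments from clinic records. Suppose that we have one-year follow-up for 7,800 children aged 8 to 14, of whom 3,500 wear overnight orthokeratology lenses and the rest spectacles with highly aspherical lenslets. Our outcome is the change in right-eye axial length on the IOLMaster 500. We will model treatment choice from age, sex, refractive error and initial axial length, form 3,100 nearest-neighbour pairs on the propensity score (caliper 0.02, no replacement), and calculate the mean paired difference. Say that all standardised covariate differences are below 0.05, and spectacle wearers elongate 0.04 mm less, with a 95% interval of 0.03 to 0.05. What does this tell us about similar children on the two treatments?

If this result were wrong despite good balance, one suspect would be the discarded fifth of the children. Matching uses only baseline information, however, and retains 89% of orthokeratology wearers. Trimming defines the population described without itself manufacturing a difference. Even an equal and opposite effect in the omitted fifth would leave an overall advantage of roughly 0.02 mm.

Balance checks also cannot see a treatment altering the measurement. The IOLMaster measures from the corneal surface, and orthokeratology thins the central epithelium by roughly 0.01–0.02 mm. That makes orthokeratology eyes appear to grow less, so it would conceal part of the spectacle advantage and cannot explain it.

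Unrecorded differences are harder to exclude. If faster progressors were steered towards orthokeratology, an imbalance of about a fifth of a typical standard deviation in annual growth could supply 0.04 mm. This is possible, although matching on age, refraction and length captures important predictors.

Among children like those matched, lenslet spectacles are associated with about 0.04 mm less measured elongation over one year, and the difference in growth behind the cornea is probably slightly larger. This is a small advantage that the records cannot prove causal or extend to later years.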